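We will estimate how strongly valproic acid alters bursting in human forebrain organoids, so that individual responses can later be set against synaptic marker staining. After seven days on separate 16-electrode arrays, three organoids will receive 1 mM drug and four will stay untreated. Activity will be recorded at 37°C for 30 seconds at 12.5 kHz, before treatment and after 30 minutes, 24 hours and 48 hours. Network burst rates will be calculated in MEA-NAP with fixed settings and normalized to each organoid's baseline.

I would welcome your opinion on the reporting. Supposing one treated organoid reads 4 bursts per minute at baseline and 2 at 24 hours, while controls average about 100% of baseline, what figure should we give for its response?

The arithmetic gives 2/4, or 50% of baseline, but the counts behind those rates matter. In a 30-second recording, 4 bursts per minute means two bursts, and 2 per minute means one. The whole response is a single event. An unchanged organoid bursting every 20 seconds would show one or two depending on when recording began. With random timing and an unchanged mean of two, zero or one would appear about 40% of the time. Controls averaging 100% cannot remove this uncertainty from an individual reading.

Dosing could also matter, since free valproic acid lowers pH and any solvent or medium addition can disturb firing. At 1 mM in equilibrated bicarbonate medium, the pH shift should be small, and handling effects should largely have passed by 24 hours. Matched vehicle additions would cover the remainder.

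No percentage response should be assigned to this organoid. Report “two bursts in 30 seconds at baseline and one at 24 hours; change not resolvable”, and do not set 50% against synaptic staining. Instead, record for roughly 15–30 minutes per time point, with repeated baselines. At these rates that yields about 30–120 bursts, enough to distinguish a halving from counting noise.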